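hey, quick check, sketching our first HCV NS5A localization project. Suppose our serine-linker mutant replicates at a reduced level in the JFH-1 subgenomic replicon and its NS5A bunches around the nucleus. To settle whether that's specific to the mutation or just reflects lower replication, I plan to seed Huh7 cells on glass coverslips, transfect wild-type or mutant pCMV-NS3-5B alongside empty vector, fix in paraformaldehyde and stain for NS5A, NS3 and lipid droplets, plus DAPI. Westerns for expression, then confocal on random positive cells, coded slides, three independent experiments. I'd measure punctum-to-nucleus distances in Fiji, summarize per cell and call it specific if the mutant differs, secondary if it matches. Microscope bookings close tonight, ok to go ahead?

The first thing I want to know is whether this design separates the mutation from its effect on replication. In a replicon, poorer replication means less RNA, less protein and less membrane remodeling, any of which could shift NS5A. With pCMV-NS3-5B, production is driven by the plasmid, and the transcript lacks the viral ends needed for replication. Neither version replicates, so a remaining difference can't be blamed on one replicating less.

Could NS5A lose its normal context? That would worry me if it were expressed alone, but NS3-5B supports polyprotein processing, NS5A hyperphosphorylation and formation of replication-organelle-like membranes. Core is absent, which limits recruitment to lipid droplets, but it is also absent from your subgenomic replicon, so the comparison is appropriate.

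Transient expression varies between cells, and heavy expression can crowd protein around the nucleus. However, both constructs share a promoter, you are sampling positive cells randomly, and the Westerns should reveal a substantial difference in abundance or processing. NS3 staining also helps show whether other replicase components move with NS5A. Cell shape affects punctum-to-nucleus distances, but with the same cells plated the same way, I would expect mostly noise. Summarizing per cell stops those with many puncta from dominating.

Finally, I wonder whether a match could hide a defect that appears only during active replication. It could, because the plasmid builds no active replication complexes. A mutation that specifically misplaces those complexes might look normal, and you would wrongly call it secondary. Conversely, forced expression might bring out clustering unrelated to what happens in the replicon, even with equal Westerns. Labs get mixed results from plasmid systems, so I would check either outcome in replicating cells.

What would separate the explanations? If low replication causes bunching, other mutants that replicate equally poorly should bunch too. If they look like wild type, low replication alone isn't enough.

Keep the booking, but base the verdict on replicons, with plasmids as supporting evidence. Image wild type and your mutant beside two similarly impaired mutants in a separate region, such as domain II, and a polymerase-dead background control, about 72 to 96 hours after electroporation. Confirm matched replication and protein levels then, and call the bunching specific only if your mutant differs while those matched controls resemble wild type.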